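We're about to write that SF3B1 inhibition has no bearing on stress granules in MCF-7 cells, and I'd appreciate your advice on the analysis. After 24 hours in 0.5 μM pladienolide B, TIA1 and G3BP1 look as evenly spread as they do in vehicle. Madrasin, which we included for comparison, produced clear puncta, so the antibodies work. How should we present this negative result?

Reporting no effect would probably miss strong suppression, and it would rely on a false positive control. Unstressed vehicle cells offer no granules to suppress, while madrasin puncta share TIA1 and G3BP1 with canonical granules but otherwise behave differently.

Repeat with four groups: vehicle, pladienolide B, and each followed by 0.25 mM arsenite during the last half hour. Include 6 h and 24 h pretreatments. Compare positive-cell percentages and granule areas, nested by experiment. Most challenged controls should respond, whereas long pretreatment should leave very few responders. Few cell lines have been examined, so titrate in MCF-7.

Make arsenite your positive control. Beside it, examine the madrasin puncta for eIF3b, eIF4B and RPS6, and for sensitivity to cycloheximide (100 μg/ml, 30 min) and prior ISRIB (5 μM, 3 h). Missing markers together with resistance warrant the label "stress-like granules".

If suppression appears, reproduce it using isoginkgetin, SF3B1 knockdown and a thapsigargin challenge. Then verify preserved eIF2α phosphorylation, reduced cytoplasmic mRNA, continuing transcription and recovery after washout before proposing mRNA depletion as the cause.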